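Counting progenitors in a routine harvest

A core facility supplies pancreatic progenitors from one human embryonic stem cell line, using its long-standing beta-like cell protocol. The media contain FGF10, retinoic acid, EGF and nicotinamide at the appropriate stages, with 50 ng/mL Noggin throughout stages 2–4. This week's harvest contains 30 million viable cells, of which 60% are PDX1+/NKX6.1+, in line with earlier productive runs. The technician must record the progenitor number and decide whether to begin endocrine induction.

Multiply viable cells by the double-positive fraction: 30 million × 0.60 gives 18 million progenitors.

Such a count can overstate usable cells when progenitors are made without BMP inhibition, because intestinal genes may then be active within the double-positive population. Those cultures call for measuring CDX2 among NKX6.1+ cells. This harvest, however, received Noggin continuously from stage 2 to stage 4, under an unchanged protocol already productive in this line. The ordinary count therefore serves. Record 18 million, begin induction, and measure C-peptide/NKX6.1 at the end as usual.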